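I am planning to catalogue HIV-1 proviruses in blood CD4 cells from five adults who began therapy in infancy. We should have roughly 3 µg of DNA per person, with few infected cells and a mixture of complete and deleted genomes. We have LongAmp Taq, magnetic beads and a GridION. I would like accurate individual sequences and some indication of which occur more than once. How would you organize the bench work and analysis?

Keep all lengths together, and do the main amplification as four ten-cycle rounds with cleanups. On pre-amplified, tagged proviruses, this yields enough DNA for nanopore sequencing while retaining bands from 700 bp to 10 kb. It is tempting to assume that deleted genomes will swamp the others, but fractionating on that assumption would cost scarce DNA, and limiting dilution would take many wells.

1. Set up six independent reactions per person, each with 500 ng. Run six cycles with LongAmp Taq and outer primers, then clean up. Do not economize here, because four cycles or fewer are unreliable with rare targets.

2. Run two cycles with nested primers carrying unique molecular identifiers (UMIs) and universal tails, so that both ends are tagged. Clean with 0.9× beads in a buffer that favors fragments above 1.5–2 kb.

3. Amplify for ten cycles with universal primers, using ten-minute extensions at 65°C. Clean with 1.0× beads, elute in 30 µl, and transfer 10 µl to fresh mix. Continue until you have completed four rounds. Keep the extensions and cleanups as written, since they, rather than the splitting, may be what protects long products.

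4. Sequence, keeping each reaction identifiable. Group reads by UMI pair and remove chimeric pairings. Accept groups with at least 15 reads, which gives about 99.9% accuracy.

5. Within each reaction, merge sequences of similar size above 99.5% identity, because one pre-amplified template acquires several UMIs. This can also join nearly identical proviruses.

Plan on recovering around a tenth of the input copies. Sequence recovery under 1.5 kb is not established, so the catalogue may miss the smallest genomes.

Read counts reflect unequal amplification and will not tell you which proviruses were repeated. Compare each person's six reactions instead, and report a sequence as having several original copies only when it turns up in at least two.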